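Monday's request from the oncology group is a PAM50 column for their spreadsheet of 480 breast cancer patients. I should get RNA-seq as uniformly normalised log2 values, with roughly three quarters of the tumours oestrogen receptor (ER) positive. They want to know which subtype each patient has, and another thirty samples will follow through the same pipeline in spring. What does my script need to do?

I can't stop at centring on medians from a random 60/40 ER-positive/negative subset. Even large draws shift the reference, flipping near-tied tumours and changing about 5% of calls. So that pass only supplies provisional groups. I'll average each gene within each group across all 480, average those means equally (dropping Normal-like if scarce), subtract the result from the original log2 values, and reassign by highest Spearman correlation with the centroids. That cuts disagreement to about 1–2%. I'll send the second calls, flag near-ties, and keep the reference for spring.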